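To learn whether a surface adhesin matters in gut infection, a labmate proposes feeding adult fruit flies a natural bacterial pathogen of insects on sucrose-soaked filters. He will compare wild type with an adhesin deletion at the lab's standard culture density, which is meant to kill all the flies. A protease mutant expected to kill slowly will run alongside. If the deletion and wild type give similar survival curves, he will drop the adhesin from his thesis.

Before dropping the adhesin, compare the strains at a second feeding concentration, just low enough that a few flies survive wild type, with viable counts matched.

The reason comes from injection. In adult male Drosophila melanogaster at 25°C, at least one mutant of one Providencia alcalifaciens strain kills like its parent at about 30 colony-forming units (CFU), but later and less often than the parent at about 10. The higher dose can reveal another mutant while missing this one, so a clear protease phenotype would not vouch for a negative adhesin result. Whether feeding behaves similarly has not been established, and the injected doses do not convert into filter concentrations. He should find out as follows.

1. Feed a dilution series of wild type, and choose the highest concentration that leaves a few flies alive. If all die, dilute further.
2. Grow both strains alike and prepare each at the standard and reduced concentrations. Plate every suspension, since equal turbidity does not guarantee equal numbers of live cells.
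3. Expose over 50 flies per group on the same day, keeping age, sex, temperature and feeding time alike. Include sucrose without bacteria as a control.
4. Count survivors regularly. Every 2–6 hours for about four days suits the injection model, but his dilution series should set the duration here. He should allow longer for the weaker suspension.
5. Compare deletion and wild type at each concentration by log-rank test.
6. If they differ only at the reduced concentration, repeat with both strains side by side and fresh plate counts. A gap that vanishes once counts match does not show attenuation.

If the gap persists, he should report low-dose attenuation and complement the deletion before crediting the adhesin. If both pairs of curves overlap, he can write that no difference was detected across those concentrations and move on to his next candidate.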